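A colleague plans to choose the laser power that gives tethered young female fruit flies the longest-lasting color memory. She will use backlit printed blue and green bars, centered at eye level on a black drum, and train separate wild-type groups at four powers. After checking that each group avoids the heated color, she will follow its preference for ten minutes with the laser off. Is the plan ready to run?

Raise the bars to about 20° above the eye's equator, with heads leveled, before varying power. On black, eye-level colors yield almost no memory despite good heat avoidance, so all four powers could look inadequate and tempt her toward harmful ones. If raised bars draw more attention during learning, that would explain their advantage. Her strain's best height could differ, so she should first interleave 0° and +20° at one tolerable power and compare laser-off preference. She should then confirm the better height in new flies and run the power series there.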